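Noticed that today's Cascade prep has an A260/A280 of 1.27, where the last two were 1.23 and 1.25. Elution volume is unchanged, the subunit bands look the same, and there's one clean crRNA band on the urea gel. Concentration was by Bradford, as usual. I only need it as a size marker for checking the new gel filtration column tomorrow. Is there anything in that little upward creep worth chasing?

No, there's nothing worth chasing. A spread of 1.23 to 1.27 is ordinary variation for this measurement, and a small difference in the blank or baseline can account for it. Three values will also land in rising order one time in six by chance. The unchanged elution volume, matching subunit bands and single clean crRNA are better evidence, and they all say the complex is the same as before.

Go ahead and use it tomorrow. Keep it on ice overnight, spin it for ten minutes at top speed in a cold microfuge before loading, and use your usual running buffer so the comparison with the old column is fair.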